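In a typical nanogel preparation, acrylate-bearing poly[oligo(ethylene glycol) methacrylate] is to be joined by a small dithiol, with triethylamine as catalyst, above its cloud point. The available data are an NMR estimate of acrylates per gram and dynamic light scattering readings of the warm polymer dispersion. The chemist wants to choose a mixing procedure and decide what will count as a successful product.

Light scattering derives size from diffusion, and a collapsed aggregate diffuses much like a covalent network of equal diameter. The two become distinguishable below the cloud point, where loose chains disperse and networks swell. Success must therefore mean survival on cooling.

Survival requires bridges within each particle. Each bridge consumes two acrylates, giving moles of dithiol = 0.5 × polymer mass × moles of acrylate per gram.

That amount helps only if it reaches the acrylates. Heating everything in water can leave the aggregates effectively uncrosslinked, probably because the small reagents remain outside. Hence polymer and reagents should come out of a shared solvent together.

Combine the polymer at 0.5 mg/mL with the dithiol and catalytic triethylamine in tetrahydrofuran. Without delay, add this dropwise to three volumes of rapidly stirred deionized water at 70 °C. Maintain that temperature for two hours, vented in a fume hood.

The trapping explanation has not been measured directly, so verify the product by following size and intensity through cooling and reheating. Scattering that fades to background means no lasting network formed.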